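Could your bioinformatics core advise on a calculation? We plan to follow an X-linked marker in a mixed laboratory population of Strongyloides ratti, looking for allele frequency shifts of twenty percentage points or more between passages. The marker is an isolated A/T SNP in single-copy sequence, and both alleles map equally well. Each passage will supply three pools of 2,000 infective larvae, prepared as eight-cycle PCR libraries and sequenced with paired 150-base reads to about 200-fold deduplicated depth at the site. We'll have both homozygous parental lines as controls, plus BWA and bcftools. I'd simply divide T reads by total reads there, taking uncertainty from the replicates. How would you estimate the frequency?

An X-linked marker raises the question of how many X chromosomes each animal contributes, since S. ratti males are XO and the proportion of males can vary between passages. Infective larvae, however, are all female, whether they develop directly or through the free-living generation. Each pool therefore contains 4,000 copies of the X at the level of individual genotypes, and a changing sex ratio elsewhere in the life cycle cannot distort their weighting. The read fraction estimates allele frequency in the stage that founds the next passage.

The usual technical biases also have little room to act. Single-copy sequence and equal mapping remove the concerns about paralogues and reference preference. An isolated A/T substitution leaves GC content unchanged, and eight PCR cycles followed by deduplication should produce little amplification skew. The parental lines will show the background of wrong-allele calls. Individual larvae will yield unequal amounts of DNA, but that largely averages out across 2,000 animals of the same stage.

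That leaves sampling error, which is greatest at a frequency of one half. There, 200 independent reads give a standard error of about 3.5 percentage points. Sampling the larvae contributes about 0.8 points, or 1.1 if every animal were homozygous, bringing the combined error to at most about 3.7 per pool. Averaging three pools reduces this to roughly 2.1, and the difference between two passages has a standard error near 3. A twenty-point shift is more than six times that. Three replicates give only a rough variance estimate, but the effect you want is large relative to the expected noise.

Use the calculation you propose. Take the allele depths from bcftools, divide T reads by total reads for each pool, and report the mean of the three pools with uncertainty from the replicates.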